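Read hastily, a run of low-value choices in a learning task says that a person is exploring. If the rewards have just reversed, though, she may simply be repeating what used to pay. Habit raises the exploration score, and keeping only late trials doesn't help, because habit lingers.

Rankings of protein interaction predictors can be just as deceptive. A model that favours self-binding proteins collects easy successes while finding few new partners. Fresh experiments even confirm its guesses, because they are true. In both fields, a more careful version of the same measurement keeps the unwanted contribution.

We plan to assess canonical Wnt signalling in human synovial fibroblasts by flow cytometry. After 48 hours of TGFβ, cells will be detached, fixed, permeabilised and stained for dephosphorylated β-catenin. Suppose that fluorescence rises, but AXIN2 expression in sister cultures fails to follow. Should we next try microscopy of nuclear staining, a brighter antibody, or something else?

The cases line up as follows.

- Fluorescence is the score, like low-value choices or prediction accuracy.
- Pathway activation is the claim, like exploration or partner finding.
- General β-catenin abundance is the passenger, like habit or self-binding.

A brighter antibody or a nuclear mask could therefore reproduce the rise, and persuade us to dismiss a correct AXIN2 result. Unlike self-pairs, the surplus molecules cannot be struck off a list, so we need a reference within each cell.

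TGFβ can leave intestinal fibroblasts with more β-catenin in both compartments, dephosphorylated protein included, yet no canonical transcriptional response. Reports conflict, so check this in synovial cells. Image total β-catenin with DAPI and a whole-cell stain, and compare per-cell nuclear:cytoplasmic ratios after subtracting secondary-only backgrounds. Include APC knockdown, which should raise the ratio as well as nuclear intensity. If it does, while TGFβ gives an unchanged or slightly lower ratio, report accumulation without nuclear enrichment.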